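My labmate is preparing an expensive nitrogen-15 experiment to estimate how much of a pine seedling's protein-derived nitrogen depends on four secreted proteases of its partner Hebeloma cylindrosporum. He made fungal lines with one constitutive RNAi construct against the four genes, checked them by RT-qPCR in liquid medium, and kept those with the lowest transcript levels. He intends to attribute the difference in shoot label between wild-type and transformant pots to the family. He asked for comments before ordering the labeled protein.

A quick estimate could credit the proteases with little or no role simply because some were still being made in the pots. Silencing in liquid does not guarantee silencing during symbiosis, even with a constitutive promoter, and an escaping gene can exceed wild-type levels. The evidence comes from a few pathogens, so a pilot should settle whether it happens here.

Before ordering, he should track wild type in the intended pine pots to find early and established stages covering all four genes. He should then grow every candidate, wild type and an empty-vector strain with pine, in at least three pots per stage, and harvest colonized roots with their attached hyphae.

Each protease and untargeted paralog needs separate primers outside the construct. Target Cq minus the mean of stable fungal-specific references gives ΔCq. With near-perfect efficiency, remaining expression is 2 raised to the power of (wild-type ΔCq minus line ΔCq), using matching pots and dates.

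The label should go to independent lines with all four genes reduced on pine, rechecked at harvest. Even then, he will be measuring the effect of partial knockdown, so he should also assay protease activity.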